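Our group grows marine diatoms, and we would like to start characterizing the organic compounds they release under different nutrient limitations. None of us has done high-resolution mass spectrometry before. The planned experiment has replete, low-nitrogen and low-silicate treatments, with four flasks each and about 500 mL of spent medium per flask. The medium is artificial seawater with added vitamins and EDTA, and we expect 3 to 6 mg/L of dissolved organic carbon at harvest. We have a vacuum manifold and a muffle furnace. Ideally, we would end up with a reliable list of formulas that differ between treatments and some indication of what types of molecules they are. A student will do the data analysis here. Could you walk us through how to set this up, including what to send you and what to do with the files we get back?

I'd use PPL solid-phase extraction followed by negative electrospray at ultrahigh resolution. Your main obstacle is EDTA, which, along with the vitamins, can contribute much of your measured carbon, so medium blanks are essential.

1. Bake glassware and GF/F filters at 450 °C for four hours. Prepare uninoculated medium for each treatment and three water blanks.
2. Record cell counts, filter gently to avoid breaking cells, save a DOC aliquot, and acidify to pH 2 with HCl.
3. Condition 500 mg PPL cartridges with LC-MS methanol, then 0.01 M HCl. Load at 5 to 10 mL/min.
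4. Remove salt with at least three cartridge volumes of 0.01 M HCl, dry, and elute with 4 mL methanol. Store at −20 °C in glass with PTFE-lined caps.
5. Send us all extracts, a pooled sample for quality control, and the volumes and DOC values. Request calibrated peak lists and formula assignments.
6. Have your student remove blank-dominated peaks, keep formulas found in three of four flasks in any treatment, normalize, and run PCA and comparisons with false discovery correction. The R package ftmsRanalysis is a good start.

Van Krevelen plots will suggest broad compound classes, while identifications need LC-MS/MS and standards. PPL misses most sugars and small polar metabolites. Send one trial culture and its blank before committing the whole experiment.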